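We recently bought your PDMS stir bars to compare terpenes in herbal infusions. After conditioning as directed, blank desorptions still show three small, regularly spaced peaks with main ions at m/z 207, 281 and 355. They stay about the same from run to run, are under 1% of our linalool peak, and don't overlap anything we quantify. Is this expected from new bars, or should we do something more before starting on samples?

Yes, this is expected, and you can start on your samples. Those ions are typical of cyclic siloxanes, which PDMS releases in small amounts whenever it is heated. Since the peaks are stable, small and clear of your analytes, further conditioning would gain you little.

For routine use:

1. Save a current blank as your reference, and run one with each batch.
2. After extraction, rinse each bar with distilled water and blot it with lint-free tissue, so infusion residues don't bake on.
3. Stay within the recommended temperature limit, and let bars cool under inert gas after conditioning.

If the peaks later grow severalfold, desorb an empty tube to see whether the bar or the instrument is responsible, and check for an air leak before replacing the bar.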